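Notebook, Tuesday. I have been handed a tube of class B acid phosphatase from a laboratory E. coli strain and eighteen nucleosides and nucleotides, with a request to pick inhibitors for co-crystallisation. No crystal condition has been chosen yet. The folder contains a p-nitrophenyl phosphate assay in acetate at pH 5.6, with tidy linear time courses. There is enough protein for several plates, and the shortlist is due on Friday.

My instinct is to use the existing buffer because the enzyme is fast there. But a ligand can stimulate in acid and inhibit at pH 8, so I could throw away something useful. Such reversals are thinly documented, and I can only tell by measuring. I will test all eighteen at 100 µM at both pH 5.6 and pH 8, allowing the slower reactions longer. After quenching in NaOH and subtracting blanks, I will divide each rate by its own buffer's vehicle rate. Reproducible inhibition at either pH earns a place on the shortlist.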